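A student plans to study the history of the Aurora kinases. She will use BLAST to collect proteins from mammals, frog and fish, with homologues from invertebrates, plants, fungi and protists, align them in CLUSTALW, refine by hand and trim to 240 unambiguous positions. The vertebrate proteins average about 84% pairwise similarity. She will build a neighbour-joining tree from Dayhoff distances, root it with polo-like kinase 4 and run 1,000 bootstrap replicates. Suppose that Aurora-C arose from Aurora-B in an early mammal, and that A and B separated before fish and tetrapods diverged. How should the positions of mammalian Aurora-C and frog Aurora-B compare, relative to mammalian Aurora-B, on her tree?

The order of events sets the expectation. On your supposition, the frog lineage left while there was still a single B-type gene, and that gene duplicated later in mammals. Mammalian B and C therefore share a more recent ancestor with each other than either does with frog B, despite the names.

The main thing that could disturb this is faster evolution of Aurora-C after duplication, which might pull it towards the base of the tree. Neighbour-joining does not assume equal rates, though, so a faster lineage normally just gets a longer branch. Misplacement would need enough repeated substitution for the Dayhoff correction to fail appreciably, and at about 84% similarity these proteins are far from saturation. The distant PLK4 root is likewise more of a concern for the deepest branches than for this one, which has fish B and the Aurora-A group as nearby references.

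The short alignment is a more realistic limit. With 240 conserved positions, relatively few substitutions will mark the branch uniting mammalian B and C, so its bootstrap support may be moderate. That affects her confidence in the grouping without making another one more likely.

She should expect mammalian Aurora-C to be the sister group of mammalian Aurora-B, with frog Aurora-B branching outside that pair and fish Aurora-B further out again. The whole B/C group should be separate from vertebrate Aurora-A. Frog B is then equally related by descent to both mammalian genes, even if C sits on a longer branch.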